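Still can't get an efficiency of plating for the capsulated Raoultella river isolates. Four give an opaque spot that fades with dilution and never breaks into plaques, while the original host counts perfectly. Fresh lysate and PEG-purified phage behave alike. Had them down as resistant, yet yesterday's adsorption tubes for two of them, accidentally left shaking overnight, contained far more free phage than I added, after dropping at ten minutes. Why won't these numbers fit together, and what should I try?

Those two isolates are probably hosts on which the phage replicates without forming plaques. A drop followed by a rise above input suggests adsorption and replication, whereas plaques also require rapid spread through a lawn, which capsule, slow lysis or a small burst can prevent. The opaque spots alone can't settle it, since they could also be nonproductive killing or capsule stripping by a virion-bound depolymerase, which would survive PEG purification.

Repeat the accident deliberately with all four, in duplicate on two separate days. Infect exponentially growing cultures at a multiplicity of about 0.1, wash after ten minutes, and titre filtered samples on the original host at 0, 1, 2, 4 and 24 hours. Include phage alone, phage with the original host, and uninfected cultures to check for released prophage. Accept a reproducible rise beyond titration error and any change in phage alone. An early rise supports ordinary infection. A rise only overnight suggests slow replication, a susceptible subpopulation or a selected phage mutant, so plate that lysate on the river isolate too, where a mutant should now plaque better. With no rise, record "no amplification detected under these conditions", and the spots probably reflect depolymerase activity or nonproductive killing.

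To coax out plaques, try 0.3 percent agarose overlays with fewer, exponentially growing cells, 5 mM calcium and magnesium, and no added sugar. Compare 25, 30 and 37 °C, since temperature can alter capsule production.

If plaques still won't form, report efficiency of plating as not measurable and give fold amplification in liquid instead, counting isolates that amplify the phage as hosts identified in broth. For now, relabel the two as "probably productive" and the others as unresolved.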